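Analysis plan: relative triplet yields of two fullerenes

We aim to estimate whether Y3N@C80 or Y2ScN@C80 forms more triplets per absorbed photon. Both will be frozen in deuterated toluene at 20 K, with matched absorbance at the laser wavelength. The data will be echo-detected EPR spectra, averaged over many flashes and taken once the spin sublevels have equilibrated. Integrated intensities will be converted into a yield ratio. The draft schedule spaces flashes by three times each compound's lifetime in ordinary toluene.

The yield ratio requires each flash to meet a sample that has returned to its ground state. Leftover triplets contribute to the echo and leave fewer molecules to excite, and this error need not cancel between compounds.

The draft schedule will therefore be replaced. The Y3N@C80 triplet appears to persist about a third longer in deuterated toluene, which would raise its carry-over from about 5% to about 10%. Whether the mixed cluster behaves similarly is unknown, so each tube will get its own lifetime measurement.

We will follow the echo over flash-to-echo delays spanning about five expected lifetimes. The rapid spin–lattice component will be fitted separately, and the slow component will supply τ. The repetition rate will be halved until neither τ nor the intensity per shot responds. Each lifetime will be reported with its matrix and isotopic composition, and any correction for decay before detection will use that value.

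Only spectra acquired with flashes at least 5τ apart, using that tube's own τ, will enter the yield ratio.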